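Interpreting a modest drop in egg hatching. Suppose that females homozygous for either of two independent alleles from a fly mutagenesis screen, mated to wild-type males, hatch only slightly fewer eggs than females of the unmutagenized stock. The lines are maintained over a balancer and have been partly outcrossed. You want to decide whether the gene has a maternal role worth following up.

An unmutagenized stock can itself lose many eggs. At 25°C, one Zuker *bw; st* parent hatches about half, compared with over four-fifths for partly outcrossed balancer heterozygotes. Failure by the first mitosis, through either absent fertilization or immediate arrest, is a better candidate than later death. A similar parent would make your deficit look small.

Repeat with both parental and heterozygous mothers and the same wild-type fathers. Score 300 to 400 eggs each, from several collections, at 48 hours. If both controls are high, accept the modest deficit.

If the parent is low, stain at least 150 eggs per cross for DNA and sperm tails at 50 and 90 minutes. Use cycle ≈ 1 + log2(nuclei) through cycle 8, and peripheral nuclei beyond. Compare all genotypes before and after removing eggs with cycle 1 unfinished, and report both results and the fractions removed. Removal conceals the earliest mutant defects and does not assign hatching loss to the mutation.

Follow up with transgenic rescue when the controls coincide and both alleles remain delayed. Otherwise, try outcrossing and test again.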